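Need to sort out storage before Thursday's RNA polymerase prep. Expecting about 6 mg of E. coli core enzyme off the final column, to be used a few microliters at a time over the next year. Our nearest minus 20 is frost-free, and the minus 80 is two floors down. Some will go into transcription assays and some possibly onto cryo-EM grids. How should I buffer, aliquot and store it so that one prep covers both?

Split the prep before adding glycerol and keep both portions at minus 80. Avoid the frost-free freezer, whose warming cycles can gradually cost you activity.

For cryo-EM, set aside about 3 mg in 20 mM Tris pH 8, 150 mM KCl, 5 mM magnesium chloride, 10 µM zinc chloride and 2 mM fresh DTT. Concentrate to around 10 mg/mL, add glycerol to 15%, and flash-freeze 50 to 100 µL aliquots in liquid nitrogen. On grid day, remove the glycerol by gel filtration, since it reduces contrast. A spin desalting column loses less protein if you are short, but won't remove aggregates. If you can make grids within a day or two, keep some unfrozen on ice without glycerol.

For transcription, dialyze the rest overnight into 20 mM Tris pH 8, 100 mM NaCl, 0.1 mM EDTA, 1 mM DTT and 50% glycerol. The volume will shrink considerably, so measure the concentration afterward and adjust to about 2 mg/mL, roughly 5 µM. Freeze forty or so 10 µL aliquots and the remainder in 100 µL portions to subdivide later.

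Fetch one tube per experiment or, if you can find a manual-defrost minus 20, keep a working tube there for a few months. Chill the dialysis buffer and label the tubes on Wednesday, and assay some fresh enzyme as a benchmark for later.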